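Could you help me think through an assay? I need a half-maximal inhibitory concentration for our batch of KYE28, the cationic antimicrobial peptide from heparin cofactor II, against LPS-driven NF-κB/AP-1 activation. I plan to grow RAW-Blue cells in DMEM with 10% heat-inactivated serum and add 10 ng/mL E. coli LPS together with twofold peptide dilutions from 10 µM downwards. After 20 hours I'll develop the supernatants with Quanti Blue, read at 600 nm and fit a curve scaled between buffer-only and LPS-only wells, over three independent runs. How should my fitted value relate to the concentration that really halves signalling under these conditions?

The first thing I'd compare is the amount of peptide with the amount of LPS, because a tight binder can simply titrate its target. Your 10 ng/mL LPS is roughly 1 to 3 nM, whereas I'd expect inhibition somewhere in the high nanomolar to low micromolar range. Even with several peptides bound per LPS molecule, that is a large excess. Binding should also take minutes or less, against hours of reporter production, so adding them together is reasonable.

The peptide could be lost in other ways. Ten percent serum supplies roughly 40 µM albumin, along with lipoproteins and some surviving proteases. These may raise the dose required, but they belong to the conditions you specified. They would matter if you wanted a free concentration or binding constant. Toxicity could mimic inhibition, but it would require substantial cell loss near the midpoint. Serum dampens membrane damage by cationic peptides, so any toxicity is more likely at the top dose, where a viability check would reveal it.

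Saturation is the other consideration. Your LPS dose may be near the top of the cellular response, so halving signalling could require neutralising much more than half of it. That is still the quantity you asked for. Saturation of the colour reaction would be a real distortion, flattening the high signals and inflating the fitted value. However, the secreted phosphatase is stable and colour initially develops in proportion to its amount, so reading while the LPS-only wells are still rising linearly avoids this. Reading at 600 nm costs only a little sensitivity.

Your fitted value should therefore be a fair estimate of the added concentration that halves LPS-induced signalling, probably within about one twofold dilution. Report it as the IC50 for cumulative NF-κB/AP-1 reporter output over 20 hours, with 10 ng/mL LPS in 10% serum.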